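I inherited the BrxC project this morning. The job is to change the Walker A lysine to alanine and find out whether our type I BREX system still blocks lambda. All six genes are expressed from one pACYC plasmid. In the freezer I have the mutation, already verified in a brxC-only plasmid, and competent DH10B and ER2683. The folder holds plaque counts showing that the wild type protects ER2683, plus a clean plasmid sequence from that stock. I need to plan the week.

My most consequential choice is which cells receive the assembly. Habit says DH10B, but a complete BREX operon can come out of that strain with inactivating mutations in every clone. Presumably the working system harms the host, so defective copies win. That mechanism is untested, and the evidence is narrow.

It would fool me badly here, because I expect a Walker A mutant to lose protection. A stray frameshift in pglX would give me just the answer I was hoping for.

The folder shows that ER2683 keeps this operon intact and active. I will therefore join mutant brxC to two overlapping fragments covering the remaining plasmid and put the reaction straight into ER2683, with a wild-type assembly in parallel. Fewer colonies are an acceptable price. I will sequence several plasmids completely and store the good ones in that same strain. Then I can titre lambda on the mutant, wild type, empty vector and brxC deletion in biological triplicate.

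If both assemblies keep showing scattered damage, I will try another host before screening further.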